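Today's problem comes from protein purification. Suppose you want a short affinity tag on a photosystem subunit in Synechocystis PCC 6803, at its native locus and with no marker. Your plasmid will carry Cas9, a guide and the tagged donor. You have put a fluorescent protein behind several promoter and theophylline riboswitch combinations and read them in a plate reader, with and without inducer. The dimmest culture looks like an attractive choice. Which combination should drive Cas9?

Choose a strong promoter with a tight switch, judging the induced and uninduced readings together. Here that means Ptrc, its 5′ untranslated region and the constant region, followed by riboswitch B and untagged Cas9.

Why not take the dimmest? Each cell has roughly twenty chromosome copies, and induced Cas9 must keep cutting until none is wild type. PconII designs tend to edit poorly. Nor does dim mean tight. Subtract the cells' own fluorescence and divide induced by uninduced signal, and you can expect riboswitch C, weak as it is, to have a much poorer ratio than B.

A reporter only narrows the field, and editing evidence covers few loci. So test the real plasmid against a control lacking Cas9 expression. You want many transformants without inducer, heavy killing on 0.25 mM theophylline, and tagged survivors. Multiply the surviving fraction by the edited fraction to compare designs.

Finally, build in the exit. RSF1010 plasmids linger without selection, so include PnrsB driving LVA-tagged MazF and cure your tagged strain on nickel.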